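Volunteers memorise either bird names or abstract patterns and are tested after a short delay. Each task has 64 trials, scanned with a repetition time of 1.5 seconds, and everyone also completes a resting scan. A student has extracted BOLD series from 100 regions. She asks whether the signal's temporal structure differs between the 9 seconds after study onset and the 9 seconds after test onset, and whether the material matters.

**How can she obtain an exponent for such brief phases?**

For each region and phase, she joins the six volumes following each onset in order, giving 384 points. She demeans and cumulatively sums them, removes quadratic trends in windows of size s, and calculates the root-mean-square residual F(s). After averaging F(s) across sessions, she fits the Hurst exponent H as the log-log slope over small scales that are straight in every condition.

**If both phases exceed the intact run, does memory explain the increase?**

She cannot conclude that. Joining alone generally raises task H, sometimes by a few tenths, bringing it near segmented rest. Evidence for this is limited, and strongly engaged regions may not follow it. Refitting intact runs over the same scales would show how much the fitting range contributes.

**Which comparisons answer her question?**

She should compare study with test, names with patterns, and each with 64 shuffled six-volume pieces of rest. She must work region by region, because global averages can hide large differences. The results describe short-scale structure and cannot establish long-range memory within 9 seconds.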